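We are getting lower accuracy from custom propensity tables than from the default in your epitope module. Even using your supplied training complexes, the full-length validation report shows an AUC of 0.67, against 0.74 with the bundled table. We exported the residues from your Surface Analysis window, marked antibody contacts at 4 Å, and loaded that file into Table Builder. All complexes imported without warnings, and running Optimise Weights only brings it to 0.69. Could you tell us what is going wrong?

Most likely, your Surface Analysis export contains only exposed residues. Your table then compares epitopes with other surface, whereas full-length validation also rewards rejecting buried residues. A table built against all residues draws much of its power from surface-versus-core composition. An exposure term doesn't fully restore that signal, which would explain why Optimise Weights helps so little.

To check, compare the export's residue count with the antigen lengths. If buried residues are missing, rebuild from all antigen residues, marking non-contacts as negatives, and rerun Optimise Weights.

- If the gap disappears, keep the rebuilt table for full-length scoring.
- If it persists, check that your contact cutoff and residue numbering match the supplied data. Also calculate accessibility without the antibody, or true contacts will be treated as buried.

For choosing between exposed patches, your surface table may be fine. Evaluate both tables on the same surface residues, and use whichever gives the better surface-only AUC on held-out antigens.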